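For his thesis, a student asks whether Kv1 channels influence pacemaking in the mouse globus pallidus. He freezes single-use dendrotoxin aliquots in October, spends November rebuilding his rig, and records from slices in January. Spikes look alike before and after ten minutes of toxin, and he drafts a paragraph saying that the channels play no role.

1. Why is his conclusion premature?

Even frozen aliquots may lose activity, making nulls doubtful after about four weeks. That age is only a thinly supported guide.

2. What should he do first?

He should repeat with newly dissolved toxin, or verify that October's batch, delivered through his tubing, increases spontaneous inhibitory currents in Purkinje cells. A larger sample cannot substitute.

3. How should he then compare spikes?

He should inject current until interspike voltage matches control, because depolarization inactivates sodium channels and can obscure a threshold decrease of just 1.5 to 4 mV.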